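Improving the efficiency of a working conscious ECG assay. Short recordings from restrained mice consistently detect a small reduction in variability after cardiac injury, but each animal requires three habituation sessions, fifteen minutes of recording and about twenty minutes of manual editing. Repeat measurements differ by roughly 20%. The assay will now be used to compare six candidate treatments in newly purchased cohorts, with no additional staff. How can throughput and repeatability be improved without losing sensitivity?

Automate the editing first, since it takes the most hands-on time and can be tested on existing recordings. Set fixed rules for beat detection, ectopic exclusion and segment selection, then review only flagged sections, blind to treatment. Tune on half the archive and check that the other half retains the injury effect relative to its standard deviation.

Use those files to compare five, ten and fifteen minutes of recording, keeping the settling period intact. Shorten only if sensitivity holds. Running three or four screened holders together will probably save more, and habituation can also run in parallel. Keep all three sessions unless a pilot shows that two suffice.

If you use C57BL/6 mice, the effect may be small because their variability under restraint is already low. For infarction, consider buying C57BL/6 × 129 F1 hybrids, which can start higher and fall further. This varies between laboratories, so compare baselines, then pilot infarcts against shams. Switch only if the gain in power outweighs losing about half of infarcted hybrids.

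Spend some of the saved time on repeats. If the variation is mostly independent between days, averaging two endpoint sessions cuts that noise by about 30%. Hold the operator, hour and temperature constant, and analyse one primary index, such as log RMSSD, with the pretreatment value as a covariate. Check heart rate too, since drugs can shift variability through rate alone.

Run randomised blocks containing every treatment, balanced for injury severity, with a few shams and a shared vehicle group about 2.5 times the size of each treatment group. Power for partial rescue, remembering that half the effect needs four times the animals. If that is unaffordable, screen first and confirm the best two in a fresh cohort.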